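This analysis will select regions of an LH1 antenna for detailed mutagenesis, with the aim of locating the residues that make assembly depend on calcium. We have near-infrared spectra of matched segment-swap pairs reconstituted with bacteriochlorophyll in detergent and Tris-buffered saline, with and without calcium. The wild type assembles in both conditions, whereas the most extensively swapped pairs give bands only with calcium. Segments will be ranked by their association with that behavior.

Before ranking segments, we will repeat the calcium comparison at an ionic strength near 0.02 M. Marginal constructs can lose all calcium-free assembly around 0.06 M, so the existing spectra could map general instability instead of calcium dependence. Salt-tolerant wild type cannot exclude this.

The buffer will contain 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no salt or pH adjustment. We will compare chilled samples with and without 5 mM CaCl₂, and no pair that assembles without it will be scored as requiring it. Because support for the salt effect is limited, an NaCl series will establish each pair's tolerance.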